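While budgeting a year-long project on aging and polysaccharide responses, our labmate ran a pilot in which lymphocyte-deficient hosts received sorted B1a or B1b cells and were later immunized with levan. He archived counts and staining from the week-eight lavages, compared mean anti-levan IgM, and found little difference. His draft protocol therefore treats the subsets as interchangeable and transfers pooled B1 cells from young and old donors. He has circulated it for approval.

Pooling depends on an equivalence that the pilot has not yet shown. Hosts given B1a cells can accumulate B1b cells and then respond as strongly as hosts given B1b cells. If that happened, his project could mistake an age difference in subset proportions for a change in cell function.

Before approval, he should return to the archive, draw a B1 gate that omits CD5, and subdivide it using CD5 controls. Multiplying viable lavage yield by each subset's proportion of viable cells gives two counts per host. He should display these by group, then plot anti-levan IgM against each, checking Spearman correlations and trends within groups. Total B1 count belongs on a third plot as a test of simple engraftment.

Mixed B1a recipients would undermine his argument for pooling, especially if antibody follows B1b counts best. He should then keep the subsets separate and count both at every endpoint. Stable phenotypes would let his original comparison stand. Findings on this drift are sparse and vary among labs, so his own pilot is the place to check.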